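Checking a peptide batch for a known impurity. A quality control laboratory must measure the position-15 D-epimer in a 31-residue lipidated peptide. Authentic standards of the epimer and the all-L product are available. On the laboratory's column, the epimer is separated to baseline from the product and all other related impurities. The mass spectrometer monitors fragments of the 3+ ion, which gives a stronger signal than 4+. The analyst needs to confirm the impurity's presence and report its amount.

Keep the 3+ precursor and use ordinary chromatographic identification and calibration.

Charge needs special care when the fragment spectrum itself must locate a D-residue. Epimers have identical fragment masses, so that task depends on gains in normalised intensity, chiefly among doubly charged y ions. A 3+ precursor can lack those gains even when it fragments well and 4+ shows them. In this assay, however, the column separates the epimer and an authentic standard identifies its peak. The spectrometer only has to detect what elutes, so a strong, interference-free signal is the right criterion.

Run both standards and a blank, and confirm that the separation holds. Match the sample peak to the epimer's retention time, then spike a portion with the standard and check that the same peak grows without splitting. Prepare a calibration series of the epimer covering the expected range, and fit peak area against concentration. Calculate the sample concentration as (area − intercept) / slope, correct for dilution, and report it if it lies within the validated range.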